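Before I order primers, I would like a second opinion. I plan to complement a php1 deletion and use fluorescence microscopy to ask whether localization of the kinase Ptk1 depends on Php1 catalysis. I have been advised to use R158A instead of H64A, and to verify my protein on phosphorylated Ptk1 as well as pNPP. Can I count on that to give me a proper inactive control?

Yes. In vitro, R158A is inactive on both artificial substrates and Ptk1. H64A looks equally dead on pNPP but still dephosphorylates Ptk1, and the recommended test exposes that difference.

Incubate phosphorylated Ptk1 with R158A, wild type or no enzyme at pH 8.0 with 1 mM MnCl2, having confirmed that wild type removes the phosphate in your buffer. Blot for phosphotyrosine and normalize to total Ptk1. Expect R158A to match the untreated sample. Then put R158A and wild type into the deletion strain and image them side by side.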